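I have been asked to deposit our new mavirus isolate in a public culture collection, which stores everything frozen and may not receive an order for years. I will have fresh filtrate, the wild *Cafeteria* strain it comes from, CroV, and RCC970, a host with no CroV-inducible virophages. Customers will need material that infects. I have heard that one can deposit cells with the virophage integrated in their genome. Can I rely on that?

Ordinarily I would send frozen filtrate, but it would have no infectivity left on thawing. The wild strain is a poor substitute, since its virophage mixture changes between inductions.

Carrier cells work for a range of close mavirus relatives, provided they integrate and reactivate. I still have to show that ours does, and years in storage might affect recovery.

I will add twice-filtered (0.22 µm) fresh lysate to RCC970 without CroV and passage for a week. From cultures with 0.1–0.3 virophage copies per host genome, I will seed 0.3 cells per well, grow for a week, and freeze polymerase B-positive clones.

The deciding test is recovery from replicate thawed vials. I will infect with CroV at MOI 0.01–0.1, filter at 90% cell death or more, and allow for one amplification round. CroV-infected unmodified RCC970 will be my negative control. The product must multiply only with CroV and have our isolate's sequence.

I will maintain live material until that test passes, then deposit the clones with recovery instructions and a request for occasional retesting.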